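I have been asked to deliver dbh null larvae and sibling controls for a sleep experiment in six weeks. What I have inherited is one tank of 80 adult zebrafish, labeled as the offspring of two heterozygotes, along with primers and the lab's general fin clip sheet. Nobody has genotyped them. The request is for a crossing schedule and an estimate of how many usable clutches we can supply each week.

Working backward, I want homozygous mothers and heterozygous fathers, which give half null larvae and half carrier controls. I can expect about twenty homozygous adults, perhaps ten of them female. The whole schedule depends on those females surviving identification.

That rules out the routine 0.16 mg/ml tricaine, which often kills adult nulls. They survive 0.08 mg/ml, and since I cannot recognize them, everyone gets that from fish one. If I waited for a death before switching, I might already have exposed several future mothers.

I will put 6 ml of buffered 4 mg/ml stock into 294 ml of system water. Each fish goes in alone and gets clipped once it tips over and ignores a pinch, with its gills moving steadily. I will not strengthen the bath for stragglers, which can recover unclipped while I ask the vet. The dose is only one lab's experience, so I will watch recovery in fresh water, revisit tonight and tomorrow, and genotype any losses.

Spawning itself sometimes kills homozygotes. I will hold spare females, handle them little, check them after crosses, and keep the line going through carriers. Clutch estimates can wait until I have counted healthy females.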